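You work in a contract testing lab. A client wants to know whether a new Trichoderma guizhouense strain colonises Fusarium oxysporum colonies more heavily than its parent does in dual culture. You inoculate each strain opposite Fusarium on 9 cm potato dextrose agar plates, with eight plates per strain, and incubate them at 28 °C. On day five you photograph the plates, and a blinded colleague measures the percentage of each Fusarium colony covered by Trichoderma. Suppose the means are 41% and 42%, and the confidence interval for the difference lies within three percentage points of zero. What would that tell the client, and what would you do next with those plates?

We should first ask whether the similarity could just be a weak experiment. With eight plates per strain and an interval within three points of zero, a large difference in coverage is excluded. Blinding deals with observer expectation, and the strains shared medium and temperature. At about 41%, neither has run out of Fusarium to cover, so we are not looking at a ceiling. They might diverge later, but day five is a fair comparison.

What matters more is whether coverage captures what the client means by heavily. A photograph tells us how far Trichoderma has advanced across the colony. A sparse web and a thick mat can occupy the same outline, and hyphae growing among or beneath the Fusarium may not show at all. Two strains with the same rate of advance could therefore put quite different amounts of mycelium into the colony. More plates or more careful tracing would only sharpen our estimate of area.

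The material needed to settle this is still on the plates, provided we take it before further growth changes the comparison. Colony counts would mostly reflect sporulation and fragmentation, and weighing cannot separate the two fungi. Species-specific quantitative PCR can distinguish them, and one Trichoderma assay should serve both parent and derivative. Conidia contribute DNA too, so we would be measuring total fungal load. We should take the whole Fusarium colony, since choosing patches would bias density, and keep both absolute amounts because a ratio can rise simply through loss of Fusarium.

We can confidently tell the client that day-five coverage is equivalent within three percentage points, but whether the new strain colonises more heavily remains open. That same day, we should excise and freeze each whole Fusarium colony with its underlying agar, then measure both fungi by species-specific quantitative PCR, reporting Trichoderma DNA per colony and relative to Fusarium DNA.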